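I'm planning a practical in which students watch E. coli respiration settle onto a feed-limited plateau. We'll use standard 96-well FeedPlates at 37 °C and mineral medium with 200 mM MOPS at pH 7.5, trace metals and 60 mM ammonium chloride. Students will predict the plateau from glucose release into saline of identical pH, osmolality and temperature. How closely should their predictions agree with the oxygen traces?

Acidification often troubles small cultures, but that much MOPS should cope with so slow a feed. The weak link is that the prediction comes from an imitation of the medium. An imitation captures the influences you know about, while silently dropping those of anything left out.

Yours drops ammonium, so the predictions will probably be too high, and students may invent a missing carbon sink to explain the gap. Standard plates supply about 0.21 mg of measurable glucose per hour without ammonium, but only about 0.10 once it reaches 20 mM. The oxygen gap needn't be exactly twofold, because glucose may be reacting with ammonia to form products whose value to cells is unknown.

Have the class calibrate in uninoculated complete medium. They should sample three separate wells at each time, correct for water loss by weighing, and fit a line with a free intercept. Use that slope to predict the plateau.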